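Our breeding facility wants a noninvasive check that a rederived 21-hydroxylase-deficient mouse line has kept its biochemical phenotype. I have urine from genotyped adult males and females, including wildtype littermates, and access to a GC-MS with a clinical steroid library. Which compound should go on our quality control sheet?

The urinary signal arises when progesterone accumulates and the mouse hydroxylates it heavily, yielding a product that clinical libraries can miss. Put tetrahydroprogesterone with three extra hydroxyls, provisionally at 6, 11 and 16, on your sheet for both sexes. Locate it by comparing full scans of mutants and same-sex littermates. For the methyloxime-trimethylsilyl derivative, start with the calculated ions at m/z 683, 652 and 562, then check the entire spectrum and retention index. Record tetrahydrocorticosterone only as support in females, since even healthy males have no detectable peak.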